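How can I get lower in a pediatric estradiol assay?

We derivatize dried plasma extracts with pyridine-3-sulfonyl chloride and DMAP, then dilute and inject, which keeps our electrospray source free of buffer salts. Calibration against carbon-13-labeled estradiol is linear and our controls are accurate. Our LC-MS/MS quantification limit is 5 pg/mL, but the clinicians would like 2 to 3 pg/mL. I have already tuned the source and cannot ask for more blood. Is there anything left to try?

Try swapping DMAP for quinuclidine. DMAP is fine for the aryl fluoride MPDNP-F, but expect less than half the carbonate-buffer yield with your reagent, and about two thirds with dansyl chloride. Quinuclidine should close that gap, potentially lowering your limit about 2.5-fold if noise is unchanged. Your controls look accurate because the labeled standard loses signal equally.

Add the free base in acetonitrile along with your reagent, covering the HCl generated plus another equivalent if you buy the hydrochloride. Take 60 °C for 15 minutes as provisional, and vary time and base level in replicate plasma spikes until the response flattens.

The supporting evidence is sparse, so benchmark against the same amount of estradiol in carbonate buffer, with identical desalting for both. Using absolute product areas, 100 × quinuclidine/buffer should approach 100%. That shows parity, while checking for complete reaction means measuring residual estradiol.

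Also inject a reaction blank while infusing preformed derivative after the column, to distinguish suppression from low yield. Divert the base to waste as it elutes, then re-establish your limit in plasma.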